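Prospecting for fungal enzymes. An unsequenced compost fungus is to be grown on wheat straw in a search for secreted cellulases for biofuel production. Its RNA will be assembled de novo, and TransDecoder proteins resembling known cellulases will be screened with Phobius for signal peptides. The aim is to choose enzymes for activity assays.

One screening pass can cost good candidates, since Phobius sometimes reports an N-terminal membrane helix and no signal peptide in a member of a secreted family. The predicted start presumably precedes the true one. Shorten each such cellulase so that it begins at the methionine closest to the helix, document the change and screen it again. In a fungus, test the outcome by aligning some of the newly positive sequences with curated cellulases. When the matches are secreted enzymes starting near that methionine, add the recovered proteins to the assay list as putative secreted cellulases.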